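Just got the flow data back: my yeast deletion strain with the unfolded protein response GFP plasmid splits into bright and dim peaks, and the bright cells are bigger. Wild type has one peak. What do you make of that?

My best bet is that the deletion causes real ER stress in a subset of cells. Stress can delay division while growth continues, giving large, bright cells, and older mothers may be especially affected. However, bigger cells also contain more GFP, so check that the split survives size correction.

- Start with the files you have. Gate singlets on FSC-A against FSC-H, then plot GFP against forward scatter for both strains. Two GFP levels at the same size support real induction. A single diagonal, especially with peaks only about twofold apart, suggests size or cells stuck together.
- Look for clumps under the microscope, since many secretory and cell wall mutants separate poorly. If brief sonication removes the bright peak, that's your explanation. Add propidium iodide to the rerun to exclude dead, autofluorescent cells.
- Compare the dim peak with untransformed cells. If they overlap while wild type sits higher, suspect plasmid loss. Copy number also varies, particularly with 2-micron plasmids, so maintain selection or integrate the reporter. Check that the untransformed mutant has the big cells too, on the small chance that heavy reporter expression is itself enlarging them.
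- Test three or four fresh transformants. If each gives one peak, your original culture was probably mixed, perhaps with a suppressor or diploid cells.

For the next run, keep both strains in log phase for several doublings and harvest at OD600 0.3 to 0.6. Run each untreated and after two hours with 2 mM DTT or 1 µg/ml tunicamycin. If the dim cells brighten, they have a working reporter and were simply less stressed. If they stay dark, they have probably lost it or are dead.

Should the split hold up, report the percentage of bright cells and each peak's size-corrected median, because an overall mean hides the effect. RT-PCR for HAC1 splicing, ideally on sorted bright and dim cells, would confirm it independently of the plasmid.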